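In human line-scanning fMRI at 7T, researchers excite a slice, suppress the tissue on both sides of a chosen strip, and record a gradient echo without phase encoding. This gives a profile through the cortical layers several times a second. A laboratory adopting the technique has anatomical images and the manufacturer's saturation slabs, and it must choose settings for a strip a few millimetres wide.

**Why does the usual choice, a gap equal to the desired width, fall short?**

Thick slabs have gradual edges, so the line can be several times wider.

**How should the gap be chosen?**

Image the line with phase encoding and functional timing. Start at or just above the intended gap and step down, entering overlap only while sufficient centre signal survives. Some systems reach roughly 7–9 mm at +4 mm, while others require overlap.

**What if 4 mm is essential?**

Combine thin, sharp inner bands with thick outer bands, because squeezing standard slabs that far heavily saturates the line itself.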